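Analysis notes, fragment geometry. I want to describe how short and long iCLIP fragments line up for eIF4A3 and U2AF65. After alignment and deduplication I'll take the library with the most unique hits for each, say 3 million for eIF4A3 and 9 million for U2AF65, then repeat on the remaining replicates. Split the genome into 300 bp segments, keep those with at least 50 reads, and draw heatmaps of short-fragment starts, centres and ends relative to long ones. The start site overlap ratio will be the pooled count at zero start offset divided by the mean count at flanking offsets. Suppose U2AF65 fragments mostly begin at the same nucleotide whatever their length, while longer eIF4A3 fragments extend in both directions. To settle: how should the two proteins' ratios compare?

Let's draw a long fragment and put the short ones underneath it. For U2AF65, their left edges line up and the extra length appears at the right. When we tally start offsets, we get a spike at zero with lower counts on either side. For eIF4A3, the long fragment overhangs at both ends, so short fragments start inside it. If the lengths differ by 20 nucleotides, we expect starts displaced by roughly 10. Pooling different lengths spreads those counts over the flanking offsets, leaving no special excess at zero.

Now we should ask whether 9 million reads against 3 million could create the contrast. More reads raise the zero count, but they raise the flanking counts by the same factor, so depth cancels to first order. Sparse counts could destabilise a ratio calculated within one segment, but we are pooling across segments with at least 50 reads each. Very few segments would have to survive for noise to rival the difference between a spike and no spike.

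The cutoff also selects somewhat different sites, since 50 reads means about 17 per million for eIF4A3 and 6 per million for U2AF65. We are therefore sampling relatively busier regions for eIF4A3. That could move the exact values, but to reverse their order those regions would need a geometry quite unlike the one we have supposed, and nothing here suggests that.

So we expect U2AF65 to have the clearly higher ratio, well above 1, and eIF4A3 to sit near 1, or below it if the flanking window includes its displaced peak. The heatmaps should agree, with U2AF65 aligning at starts and eIF4A3 aligning best at centres. The analysis can go ahead as planned.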